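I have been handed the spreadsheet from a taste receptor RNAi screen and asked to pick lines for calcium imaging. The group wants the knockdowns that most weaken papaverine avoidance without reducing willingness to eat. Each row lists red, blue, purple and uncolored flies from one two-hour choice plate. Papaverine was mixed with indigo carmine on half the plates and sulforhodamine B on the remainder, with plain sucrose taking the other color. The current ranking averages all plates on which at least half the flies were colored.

I need to rebuild this ranking before choosing anything. Indigo carmine can become less visible in papaverine food, so on those plates some papaverine feeders may be recorded as uncolored and some mixed feeders as red. The lines I want, which readily eat the drug, have the most meals to lose. They could look like avoiders or poor eaters, or drop out at the cutoff.

I will return to the raw counts and keep only plates with papaverine in sulforhodamine B. For each, I will require colored/total to reach 50%, then compute (red − blue)/(red + blue + purple) and rank lines against their controls.

I cannot rescue the other plates by relabeling uncolored flies, because the red category may also hide papaverine meals. The evidence for fading is only qualitative, so I have no correction factor, although I can look for it by aging blue food with and without the drug.

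Lines left with too few plates need repeating with red papaverine and blue plain sucrose throughout. Before booking the microscope, I will also test candidates on red versus blue sucrose, so that I do not select for altered dye preference.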